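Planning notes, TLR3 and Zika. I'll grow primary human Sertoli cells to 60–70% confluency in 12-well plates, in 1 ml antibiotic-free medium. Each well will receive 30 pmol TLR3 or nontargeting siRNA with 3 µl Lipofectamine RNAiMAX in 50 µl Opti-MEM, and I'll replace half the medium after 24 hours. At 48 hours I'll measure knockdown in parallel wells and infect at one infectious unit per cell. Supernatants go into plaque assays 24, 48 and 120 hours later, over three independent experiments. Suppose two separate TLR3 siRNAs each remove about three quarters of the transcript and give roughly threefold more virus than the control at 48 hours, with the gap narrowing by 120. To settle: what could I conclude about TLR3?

A plaque assay counts infectious particles released, so I need to ask what besides TLR3 loss could triple them. An off-target effect could, but two independent sequences are unlikely to produce the same one. Cell number could too, but the control wells would need roughly threefold fewer productive cells, which is implausible with matched, mild transfections and would be obvious under the microscope.

Could the control siRNA itself trigger interferon and suppress virus? Short duplexes are weak TLR3 agonists, and every well receives the same lipid and roughly 30 nM RNA, so I doubt that explains the gap. Untransfected wells would check this. If TLR3 were irrelevant, I would expect both knockdowns to track the control.

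I would conclude that TLR3 helps restrict infectious Zika production in these Sertoli cultures, with a roughly threefold effect at 48 hours. Since a quarter of the transcript remains, that may understate its full contribution. The narrowing by 120 hours fits either titres approaching a ceiling or knockdown fading a week after transfection, so it does not show that TLR3 matters only early. Attributing the restriction to interferon would require measuring or blocking that response.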